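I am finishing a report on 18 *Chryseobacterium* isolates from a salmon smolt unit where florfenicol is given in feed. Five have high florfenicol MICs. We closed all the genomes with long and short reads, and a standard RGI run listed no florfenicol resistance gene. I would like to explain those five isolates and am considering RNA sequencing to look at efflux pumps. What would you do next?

The usual approach is to take RGI's standard table as the full gene inventory and move on to other mechanisms, but that table omits everything below a gene-specific bitscore cutoff. A few substitutions can be enough to drop a real gene into the hidden Loose category. In the related *Flavobacterium psychrophilum*, this can happen to a complete floR that is 99% identical to the reference protein. Closing a genome offers no protection, so postpone the RNA work.

First, repeat `rgi main` on all 18 genomes with `--include_loose`. Do not rely on `--include_nudge`, which promotes hits of at least 95% identity regardless of length.

Second, judge protein homolog hits by their alignments, whatever their category. Begin by requiring 80% identity or more, a length of 80–120% of the reference, and an alignment across most of it.

Third, check those unvalidated limits by ranking all hits by identity. Look for a break above the weak background, and examine both middling matches and those where `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.

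Fourth, put every genome through ResFinder and retain inexact matches. Accept intact genes that both programs support, and align disputed ones yourself. Unusual GC content or neighboring mobility genes strengthen the case that a gene was acquired.

Fifth, set the calls beside the MICs. For any resistant isolate still unexplained, search its annotation and accessory genes, check whether susceptible isolates share the candidates, and report these separately. Analyze point mutations separately too. Even a convincing floR match does not prove function.

Finally, describe remaining negatives as "not detected", with versions and thresholds. The evidence for this failure is narrow and may not apply to your isolates or release. Running a known carrier of a variant, if you have one, will test your setup.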